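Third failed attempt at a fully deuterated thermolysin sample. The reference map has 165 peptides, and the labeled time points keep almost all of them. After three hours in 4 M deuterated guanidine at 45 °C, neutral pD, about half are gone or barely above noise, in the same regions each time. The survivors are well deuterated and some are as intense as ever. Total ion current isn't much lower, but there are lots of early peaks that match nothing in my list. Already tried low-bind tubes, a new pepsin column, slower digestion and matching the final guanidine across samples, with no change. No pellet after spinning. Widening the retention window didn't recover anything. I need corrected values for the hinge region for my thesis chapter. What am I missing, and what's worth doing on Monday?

Thermolysin is almost certainly digesting itself. In warm, neutral 4 M guanidine, molecules that remain folded can cut those that unfold, which explains the reproducible gaps, preserved ion current and new early peaks.

On Monday, inactivate it before unfolding. Acidify a cold aliquot to about pH 2.5, then add guanidine to 6 M and EDTA to 10 mM, in excess over your calcium. Dilute into neutral 6 M deuterated guanidine with EDTA, which captures the catalytic zinc and stabilizing calcium, and incubate as before. Guanidine alone may not stop it, even at 6 M. Match the final D2O fraction and quench to your time points. Order matters, because removing calcium from active enzyme encourages autolysis.

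Before using instrument time, compare untreated protein and both preparations on a gel, using TCA precipitation to stop digestion and remove guanidine. Fragments with the old method and a full-length band with the new one would settle it. Then run both against your reference. Lost peptides spanning thermolysin's cleavage sites (mainly before Leu, Ile, Val and Phe) should return in the new control, so take their correction values from it. Peptides shared by both should have matching centroids.

In parallel, make a fallback by digesting normally with pepsin, collecting and drying the peptides, and deuterating them in labeling buffer with EDTA. This misrepresents back exchange during digestion somewhat, so compare it with the survivors from your earlier controls.

If neither recovers the hinge, report its uptake as uncorrected, which is still valid for comparing states. Don't borrow correction factors from other peptides, since back exchange depends on sequence.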